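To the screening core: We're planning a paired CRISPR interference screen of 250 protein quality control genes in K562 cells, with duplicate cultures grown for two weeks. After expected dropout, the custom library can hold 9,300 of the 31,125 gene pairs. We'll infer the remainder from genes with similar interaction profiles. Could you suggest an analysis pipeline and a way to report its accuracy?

Your pipeline will have to find look-alike rows in a matrix that is 70% empty, so where the holes fall matters. A distance between rows uses only positions filled in both, and software cannot add overlap that the sampling never provided.

If you order random pairs, two genes will have about 22 partners in common. Neighbor rankings will probably be unstable, and you could miss real interactions while blaming the algorithm.

In yeast maps with at least half the pairs missing, complete profiles for a random panel can support better imputation than scattered measurements. Results vary between groups, and human cells may differ, so before ordering, let us mask a dense human map repeatedly to 30% under both layouts.

If the panel holds up, order 39 randomly chosen genes against every other gene, which makes 8,970 pairs. Add 330 random pairs that involve no panel member, and hold these out of every calculation until the end.

We would rank neighbors by Euclidean distance, adjusted for the number of shared partners. For each pair A–B, a linear regression would use 35 features: A's scores with the five nearest neighbors of B measured against A, the converse five, and 25 scores between the two neighborhoods, skipping gaps. Report the correlation on the 330 held-out pairs, because they sample the block that the panel leaves unmeasured.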